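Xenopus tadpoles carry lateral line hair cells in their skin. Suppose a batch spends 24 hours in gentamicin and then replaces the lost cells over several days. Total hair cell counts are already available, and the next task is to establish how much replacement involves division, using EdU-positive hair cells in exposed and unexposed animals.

A hair cell becomes labeled when its precursor replicates DNA in EdU. Let growth contribute G labeled cells and regenerative division produce R cells, a fraction f of them labeled. Controls then show G, and exposed animals roughly G + fR.

If replication largely finishes during gentamicin exposure, starting EdU afterward makes f nearly zero, erasing the difference however large R is. Therefore supply EdU throughout the exposure, label controls simultaneously, and chase in plain medium. This timing is inferred from limited zebrafish evidence, so pilot tadpole pulses during exposure, afterward and across both.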